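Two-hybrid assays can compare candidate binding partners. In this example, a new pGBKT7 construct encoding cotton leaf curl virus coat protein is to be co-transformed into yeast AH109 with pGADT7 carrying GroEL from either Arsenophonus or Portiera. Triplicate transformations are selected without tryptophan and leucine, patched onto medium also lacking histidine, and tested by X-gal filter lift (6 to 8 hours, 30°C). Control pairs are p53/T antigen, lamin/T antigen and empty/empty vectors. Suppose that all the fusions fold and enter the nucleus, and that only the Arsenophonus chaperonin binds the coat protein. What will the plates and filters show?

Only interacting pairs should activate HIS3 and lacZ. Could a fusion activate them alone? The listed controls do not test this, but the coat protein is basic, unlike typical acidic activators, and GroEL prey is unlikely to reach the promoters unaided. Moreover, both test pairs share the bait, so self-activation would reveal itself by making the Portiera pair positive too.

The straightforward prediction therefore stands. All transformants should grow without tryptophan and leucine. Coat protein with Arsenophonus GroEL, and p53 with T antigen, should also grow without histidine and turn the filters blue. The Portiera, lamin and empty-vector pairs should show at most faint background growth and no blue colour.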